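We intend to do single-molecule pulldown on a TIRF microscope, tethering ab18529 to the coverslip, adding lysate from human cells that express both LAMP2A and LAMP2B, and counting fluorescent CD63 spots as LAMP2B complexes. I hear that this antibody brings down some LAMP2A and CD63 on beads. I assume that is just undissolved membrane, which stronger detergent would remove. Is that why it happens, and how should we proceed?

Counting spots above an IgG surface is standard, but cannot identify the captured isoform. On beads, ab18529 recovers substantial LAMP2A and faint CD63. I would bet on direct binding of LAMP2A, with CD63 accompanying it, though membrane carryover remains possible. Don't count on detergent to cure it.

Use your lot for a bead pulldown beside anti-LAMP2A and IgG, blotting input and eluates for CD63 and specifically for LAMP2A. If LAMP2A exceeds background, try imaging lysate lacking only LAMP2A but retaining LAMP2B and CD63. Until then, don't score the spots as LAMP2B complexes.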